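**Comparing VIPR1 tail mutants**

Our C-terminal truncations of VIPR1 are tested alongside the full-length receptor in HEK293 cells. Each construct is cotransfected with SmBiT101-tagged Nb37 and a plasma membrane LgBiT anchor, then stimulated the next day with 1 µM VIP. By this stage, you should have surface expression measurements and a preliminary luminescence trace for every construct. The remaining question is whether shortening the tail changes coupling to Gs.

1. Suspend each transfection in assay buffer with 5 µM coelenterazine-h and divide it in two, so both portions share the same expression level.
2. **Add 1 µM YM-254890 to one portion** and matched 0.1% DMSO to the other. VIPR1 also activates Gq/11, which adds to Nb37 recruitment. Without this inhibitor, a mutant that loses only Gq/11 coupling could look defective for Gs.
3. Incubate for 30 minutes at 37°C and do not wash, because the block must last through the read.
4. Record 5 minutes of baseline, add VIP or vehicle to wells from each portion, and record 30 minutes more. Vehicle corrects drift but cannot reveal the Gq/11 contribution.
5. Divide each trace by its baseline mean to correct for brightness, then subtract the matching vehicle average from the VIP average.
6. Compare constructs using the inhibitor-treated responses, since these represent Gs.
7. Overlay the DMSO curves before integrating, because the brief Gq/11 signal especially distorts early peaks. The gap only estimates that signal, as the pathways may interact.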